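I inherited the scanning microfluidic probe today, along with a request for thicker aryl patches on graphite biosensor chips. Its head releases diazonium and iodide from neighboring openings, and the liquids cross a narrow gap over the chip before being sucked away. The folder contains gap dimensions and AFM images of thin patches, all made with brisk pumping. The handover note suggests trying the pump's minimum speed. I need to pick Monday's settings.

Making aryl radicals this way also makes iodine, which destroys them. That should hold under my probe too, so minimum speed could leave me with lingering iodine and a mere monolayer. I want the flow that keeps the most radicals alive at the graphite. I'll divide the swept gap volume by total flow and try roughly 0.07, 0.2 and 0.6 seconds, keeping exposure and AFM position fixed. Those are guesses for this geometry, so I'll widen the range if either end wins. Then I'll park the head longer at the winning flow.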